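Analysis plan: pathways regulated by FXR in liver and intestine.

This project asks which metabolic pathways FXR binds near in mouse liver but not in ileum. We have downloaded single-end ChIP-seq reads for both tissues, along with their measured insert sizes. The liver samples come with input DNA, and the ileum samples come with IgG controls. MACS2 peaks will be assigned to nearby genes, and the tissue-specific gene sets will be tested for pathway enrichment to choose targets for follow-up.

The pathway results depend first on whether the controls distort the peak lists. MACS2 draws local background from whichever control it receives. A thin or uneven one can admit thousands of weak peaks, whose neighboring genes would then look tissue-specific.

1. Each sample will be called with its control and without it, using `-g mm -q 0.05 --nomodel` and its measured insert size as `--extsize`. Blacklisted regions will be removed.
2. Any control that raises the count severalfold will be flagged.
3. Shared and run-specific peaks will be scored separately, comparing summits with adjacent ChIP coverage and FXR motif frequency with matched random regions.
4. Controls will be retained if they chiefly remove artifacts or add well-defined, motif-rich sites. If either chiefly adds flat, motif-poor calls, both tissues will use no-control lists, cleared of obvious control pileups, so that they are treated alike.
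5. Gene assignment and enrichment will follow once established targets such as Nr0b2 are confirmed.

Omitting controls has not been shown to be generally better, so we will report all counts and check whether the leading pathways change between runs.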